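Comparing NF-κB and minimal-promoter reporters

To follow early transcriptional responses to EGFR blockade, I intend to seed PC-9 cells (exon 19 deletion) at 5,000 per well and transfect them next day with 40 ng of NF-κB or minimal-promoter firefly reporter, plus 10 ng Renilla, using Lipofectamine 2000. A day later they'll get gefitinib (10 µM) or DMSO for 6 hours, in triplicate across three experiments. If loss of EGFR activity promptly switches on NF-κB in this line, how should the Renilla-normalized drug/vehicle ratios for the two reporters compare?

The NF-κB reporter should give the higher drug/vehicle ratio. Expect it to rise above 1 while the minimal-promoter ratio stays near 1, so that dividing the first ratio by the second gives a value above 1. The size of the increase cannot be predicted from the design.

PC-9 cells depend on a constitutively active mutant EGFR, which gefitinib shuts down well within the first hour. If that promptly activates NF-κB, six hours is enough for firefly luciferase to be transcribed and accumulate from the construct carrying κB sites. The minimal promoter lacks those sites and reports only general changes in expression. Renilla corrects for transfection efficiency and cell number, and extensive cell death generally comes later. If the drug lowers Renilla expression itself, both ratios will be inflated alike, and the gap between the reporters will remain.

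The dose deserves a thought, because 10 µM is roughly several hundred times what is needed to inhibit growth of this line, and gefitinib also inhibits other kinases at that level. To overturn the prediction, an off-target action would have to suppress NF-κB strongly enough to cancel the activation you are supposing. The obvious candidate is RIPK2, but it chiefly relays NOD signals from bacterial peptidoglycan, which you are not supplying. Cancellation is therefore unlikely, and the expected direction stands. Should you later want to argue in reverse, that an observed rise proves EGFR loss was the cause, you would need to reproduce it at a selective dose of around 100–300 nM.

For the analysis, calculate firefly/Renilla for each well, average the triplicates, and form the drug/vehicle ratio for each reporter within each experiment. Compare the paired log ratios across the three experiments, where the NF-κB value should be consistently the larger.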